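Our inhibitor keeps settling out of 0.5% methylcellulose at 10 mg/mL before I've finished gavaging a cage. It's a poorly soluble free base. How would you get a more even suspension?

Wet the powder with Tween 80 and reduce the particle size, since clumps and coarse crystals settle fastest.

- Grind it in a mortar, work it into a smooth paste with Tween (0.1 to 0.2% final) and a little vehicle, then dilute gradually.
- Bath sonicate for 10 to 15 minutes, keeping it cool.
- Stir continuously while dosing, and draw each dose just before gavage, because it also settles in the syringe.
- Check your methylcellulose grade. If it's 15 cP, switch to 400 cP, or 4,000 cP if needed.

If it still settles, bead mill it, or use 5 mg/mL if the dose fits within 10 mL/kg. Assay the first and last doses of a mock run to confirm uniformity. Finer particles can increase exposure, so change between studies and match the control vehicle.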